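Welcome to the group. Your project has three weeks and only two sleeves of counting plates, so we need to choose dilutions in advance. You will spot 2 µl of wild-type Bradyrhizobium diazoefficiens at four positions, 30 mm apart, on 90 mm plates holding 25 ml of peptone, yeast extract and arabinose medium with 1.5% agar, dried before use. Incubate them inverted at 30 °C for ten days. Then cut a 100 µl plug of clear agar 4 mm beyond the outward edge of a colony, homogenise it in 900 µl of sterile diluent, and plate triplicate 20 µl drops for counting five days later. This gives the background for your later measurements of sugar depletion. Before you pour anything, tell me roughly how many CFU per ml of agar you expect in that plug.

A colony on the counting plate needs a living cell in the plug, so I am asking whether cells can get 4 mm beyond visible growth. Clear agar alone does not settle that, because a sparse population would be invisible. B. diazoefficiens has flagella and arabinose supports its motility, but swimming through agar typically needs a gel near 0.3%. At 1.5% the mesh should hold the cells back, and a dried surface is unfavorable for swarming. Inversion keeps condensation from spreading them, and sampling outward keeps me away from the neighboring spots. Sugar can diffuse across the gap, but that does not carry cells with it.

Could I pick cells up while cutting? The agar is about 4 mm deep, so a 100 µl cylinder is nearly 6 mm wide. Centered 4 mm out, it would pass only about 1 mm from a potentially slimy colony, and a touch could give a large count that looked like migration. That is easy to avoid.

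Could I miss cells that really are there? This organism grows slowly, so colonies may be small at five days, but they should generally be detectable. Homogenizing may leave some cells in gel fragments, though that would not hide a substantial population. My three drops sample 60 µl of a tenfold dilution, equivalent to 6 µl of agar, so a single colony represents about 170 CFU per ml.

I expect essentially zero, with no colonies in any drop, and I am fairly confident of that. I would record it as below the nominal detection limit of about 170 CFU per ml of agar. I will measure the 4 mm to the near edge of the plug and plate the homogenate without further dilution, saving the sleeves for the later work.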